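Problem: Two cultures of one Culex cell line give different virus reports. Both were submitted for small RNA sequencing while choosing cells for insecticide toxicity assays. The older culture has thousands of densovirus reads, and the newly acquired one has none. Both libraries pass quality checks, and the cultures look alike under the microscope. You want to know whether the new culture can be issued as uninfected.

Possible cause: Both may be infected. Mosquito cells can carry densovirus persistently without making detectable viral small RNAs, even when a related stock makes plenty. Resequencing cannot fix that. Evidence for such misses is limited, and their frequency in Culex is unknown.

Action: Mark the new culture "undetermined." Extract its DNA and run PCR for two viral regions and a host gene, with positive and no-template controls. Accept a confirmed positive over the sequencing report. Issue the cells as "virus not detected" only if both viral reactions are negative and all controls work.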